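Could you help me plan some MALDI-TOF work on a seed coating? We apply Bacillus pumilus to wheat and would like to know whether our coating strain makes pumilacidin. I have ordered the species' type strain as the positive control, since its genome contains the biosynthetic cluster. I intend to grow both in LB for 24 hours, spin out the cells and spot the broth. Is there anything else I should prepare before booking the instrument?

Get a strain whose pumilacidin has been chemically confirmed, and make that your positive control. The type strain can show none despite having the genes. Keep your pellets too, because pumilacidins stay mainly on cells, while broth commonly shows bacillibactin. Extract the cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, look for a 14 Da ladder around m/z 1050–1150, and check it by fragmentation. As planned, both samples could look negative on a perfectly good instrument, even if your coating strain is a producer.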